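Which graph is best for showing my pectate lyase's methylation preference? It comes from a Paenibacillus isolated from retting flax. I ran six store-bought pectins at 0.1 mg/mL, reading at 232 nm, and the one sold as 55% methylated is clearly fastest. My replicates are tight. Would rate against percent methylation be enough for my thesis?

That graph needs two checks first. Your fastest pectin might just have the shortest chains, which can matter more than methylation. Get number-average molecular weights by size-exclusion chromatography and confirm the methylation values. Then compare similarly sized products, or expand to about fifteen and regress rate on size, methylation and methylation squared together.

Also, dilute assays reward a low Km, which methylation often affects much more than Vmax. Your peak could flatten or become a dip at higher concentrations. Titrate size-matched pectins from 0.01 to 2 mg/mL and compare Km and Vmax/Km. Then draw your graph, marking sizes and concentration.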